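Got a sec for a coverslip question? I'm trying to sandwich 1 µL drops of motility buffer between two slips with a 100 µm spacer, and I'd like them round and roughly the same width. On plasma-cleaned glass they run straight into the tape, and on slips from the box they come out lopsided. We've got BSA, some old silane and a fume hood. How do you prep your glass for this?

I'd make both slips uniformly hydrophobic. Plasma-cleaned glass wets completely, while slips from the box have patchy contamination that pins the edge. With a contact angle near 90°, 1 µL in a 100 µm gap should give a round disc about 3.6 mm across.

Your silane should do if it's a methyl, alkyl or fluoro type, but aminosilanes won't be hydrophobic enough. Moisture spoils it, so skip it if it's cloudy or gelled.

1. Sonicate the slips in detergent for ten minutes, rinse with water and ethanol, dry thoroughly and plasma clean for a minute or two.
2. In the hood, rack them in a closed glass jar beside about 100 µL of silane in an open vial. Allow 30 to 60 minutes for a volatile chlorosilane, which releases HCl. For an alkoxysilane, try an hour in a 2% solution in 95% ethanol, adjusted to about pH 5 with acetic acid.
3. Rinse with ethanol and water, then bake at 110 °C for 20 minutes.
4. Test with a drop of water. It should bead up and leave no wet trail when nudged.
5. Pipette your drop at least 3 mm from the tape and immediately lower the top slip flat, without sliding it.

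If the silane fails, original Rain-X, wiped on, buffed and rinsed, is a good cheap substitute. You could also try 1% BSA on cleaned slips for 30 minutes, followed by a water rinse and drying. The edges will be less regular, but it's quick and reduces cell sticking.

Cells and proteins tend to stick to silanised glass, so add about 0.1% BSA to the buffer if your assay allows. Keep that concentration fixed and leave out Tween if you can, since both change wetting. If the drops are round but vary in width, reverse pipette with a P2 and press the spacer down evenly.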